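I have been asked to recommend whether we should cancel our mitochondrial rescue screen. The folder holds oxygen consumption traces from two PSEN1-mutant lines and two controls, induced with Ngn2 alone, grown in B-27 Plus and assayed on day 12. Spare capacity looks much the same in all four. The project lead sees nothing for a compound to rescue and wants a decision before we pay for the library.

Cancelling assumes that these cultures could have revealed a deficit, and I have two reasons to doubt that. Antioxidant-rich medium probably buffers the stress that separates mutants from controls. Also, even with less protection, neurons made with Ngn2 alone may not diverge until day 20.

I will ask for a pilot first. Every line goes into 2% B-27 minus antioxidants on day 5 as the primary arm, with fresh medium every three days and readings on days 12 and 20. The evidence is thin and other groups' findings vary, so I need a complete B-27 arm to see whether masking happens here.

My decision will rest on maximal divided by basal respiration, after subtracting nonmitochondrial consumption from each. Nuclear counts and maturation markers must be comparable too.

If a reproducible gap opens, I will use its size to design the screen, defining hits as rescue under reduced antioxidant support. Adding miR-9/9* and miR-124 without Bcl-xL might allow screening on day 12. If repeated day 20 runs show nothing, cancelling becomes reasonable.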